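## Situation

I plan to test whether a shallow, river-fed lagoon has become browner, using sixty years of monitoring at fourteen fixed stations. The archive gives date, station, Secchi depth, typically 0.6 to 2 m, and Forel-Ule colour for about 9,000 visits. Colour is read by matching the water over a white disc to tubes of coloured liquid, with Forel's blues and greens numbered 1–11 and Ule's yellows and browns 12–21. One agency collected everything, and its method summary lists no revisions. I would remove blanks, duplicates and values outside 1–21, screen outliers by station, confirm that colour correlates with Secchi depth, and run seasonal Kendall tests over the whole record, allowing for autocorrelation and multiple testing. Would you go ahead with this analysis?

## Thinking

For browner water to become a higher number in your archive, an observer has to see the colour over the disc, have a tube that matches it, and record that tube's number. Any of those could change while the lagoon stayed the same.

The bottom could affect colour in shallow water, but the disc supplies the background, and fixed stations limit changes in setting. Differences in lighting and observers should mostly add scatter across 9,000 visits. Seasonal river flow is largely handled by your seasonal test. The liquids could fade, although nothing you describe points to a sustained drift in one direction.

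Whether the matching tube was available concerns me more. As you describe it, the scale joins two sets, and all the yellows and browns are in Ule's. The combined scale is much older than your record, but that does not tell us which tubes were in the boat. If crews initially carried only Forel's set, brown water would have been entered as 11, the nearest available match. Acquiring the full set would then create apparent browning. A river-fed lagoon with Secchi depths of 0.6 to 2 m is just where I would expect many true values above 11.

Your checks would let this through. An 11 is within range, and a common value is no outlier. Colour could still correlate with Secchi depth, both below the ceiling and in later years. A method summary could omit the change because the procedure remained the same, and a single agency might re-equip all fourteen stations together, making the false trend impressively consistent. I cannot say this happened, but it could account for your entire result and takes minutes to look for.

Before running the trend tests, plot the count of each colour value by year and station. Look for a period piled up at 11 with nothing higher, followed by the abrupt arrival of 12–21. If the upper classes appear throughout, go ahead as planned. If there is a ceiling, test browning only over the years when the full scale was in use.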